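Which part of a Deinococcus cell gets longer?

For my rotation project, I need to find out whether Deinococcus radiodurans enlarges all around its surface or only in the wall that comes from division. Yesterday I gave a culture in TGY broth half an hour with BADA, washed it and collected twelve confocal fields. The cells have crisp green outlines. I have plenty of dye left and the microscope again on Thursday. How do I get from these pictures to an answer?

Best answer: Those outlines form where BADA is incorporated into peptidoglycan, and in live D. radiodurans a half-hour pulse marks the peripheral wall while leaving septa essentially dark. The septa are growing all the same. Brightness therefore cannot rank the two regions, and some of your "cells" are probably two sisters with an invisible partition.

On Thursday, reveal the septa with a membrane stain and follow how the labeled and unlabeled walls lengthen.

1. Give exponential cells about 30 µM BADA for 15 minutes at 30 °C. Add 15 µM Nile Red for 15 more, then wash.
2. Image a sample at once. View the channels separately and confirm a green rim with a red-only septum.
3. Incubate the rest without dye for one measured doubling, roughly 130 minutes in rich medium, and image a fresh sample. Repeated two-laser exposure can stop growth.
4. At each time, select 40–50 newly separated, symmetric pairs without new septal ingrowth, drawn from independent cultures. Starting cells need fully green outer walls.
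5. At the start, measure one cell's green wall and red-only septum. Afterward, measure green and red-only stretches around the outside of a daughter pair, where that septum is now exposed. Leave out the new septum.
6. Fit ellipses to the membrane outlines. With semi-axes a and b, each arc is ∫√(a²sin²t + b²cos²t) dt over its parametric angle t. Green length is the perimeter minus unlabeled arcs.
7. Compare the times with a Mann–Whitney test for each length.

Longer green arcs mean peripheral growth, and longer red-only arcs mean growth of septum-derived wall. Expect both in this species. The reasoning requires that labeled cultures double normally and that BADA stays put. Evidence for the dark septum is limited and faint labeling remains possible, so do not skip step 2.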